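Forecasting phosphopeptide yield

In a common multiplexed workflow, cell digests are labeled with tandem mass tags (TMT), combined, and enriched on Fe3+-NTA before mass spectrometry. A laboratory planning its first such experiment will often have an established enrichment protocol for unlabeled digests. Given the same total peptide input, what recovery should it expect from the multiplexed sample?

Measure recovery with labeled material before making the forecast. It may fall well below the unlabeled value, because TMT-labeled phosphopeptides can pass through Fe3+-NTA without being captured. They also tend to escape TiO2. Weaker retention caused by the tag is the probable explanation.

Routine quality checks can conceal the shortfall. Specificity reports the composition of the eluate alone, and reporter ratios survive a loss shared by all channels.

To detect it, divide a trial digest into labeled and mock-labeled halves, enrich equal amounts, and re-enrich their flow-throughs and washes. Compare the proportion of phosphopeptide signal lost by each half, as identification counts change with labeling itself. For an absolute figure, divide the signal of labeled standards added before enrichment by that of the same amount added afterward.

Where labeled peptides escape Fe3+-NTA, first try loading in 0.5% acetic acid after equilibrating the tip with the same acid at pH 3.0. Run it beside the established buffer, adopt it if losses fall and specificity remains acceptable, and forecast from the labeled recovery in the chosen buffer.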